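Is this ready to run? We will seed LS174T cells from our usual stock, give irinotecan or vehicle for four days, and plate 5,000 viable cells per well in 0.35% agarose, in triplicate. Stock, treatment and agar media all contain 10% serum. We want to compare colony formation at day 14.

Drug deaths might seem to bias the comparison, but you are plating by viable count. Your design also has a culture period ahead of the test, and cells can carry the effects of such handling forward. Yeast given a sugar-free wash, for example, respond less to azide afterwards.

For that to mislead you, something besides the drug must alter the cells beforehand. In LS174T, five days in 3% serum almost eliminates later colonies, even in full-serum agar, so drug survivors can look spuriously improved. Such experiments need both serum-matched and full-serum controls.

Your cells never leave 10%, so your vehicle arm is already both controls. Go ahead as written, divide colonies by viable cells plated, and compare treated with vehicle.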